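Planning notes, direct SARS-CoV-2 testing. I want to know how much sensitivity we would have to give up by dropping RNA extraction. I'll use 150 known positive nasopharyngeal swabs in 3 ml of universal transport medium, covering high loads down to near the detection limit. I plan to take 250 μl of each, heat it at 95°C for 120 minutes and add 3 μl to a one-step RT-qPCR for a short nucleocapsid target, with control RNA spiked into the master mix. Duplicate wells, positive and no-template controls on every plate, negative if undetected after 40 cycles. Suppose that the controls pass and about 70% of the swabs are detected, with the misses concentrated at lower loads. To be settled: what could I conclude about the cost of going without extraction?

I could conclude only that this protocol misses about 30%, which probably overstates the cost of dropping extraction. Five or ten minutes at 95°C is enough to release the RNA. Two hours, in medium containing magnesium and calcium, will hydrolyse much of it, even across a short target, pushing weak positives below detection. The smaller sample input would also lose weak positives, so the pattern of misses cannot separate the causes. My spiked RNA never undergoes the long heating, so passing controls says nothing about that damage. I will cut heating to five minutes and compare each swab with an extracted aliquot tested the same day.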